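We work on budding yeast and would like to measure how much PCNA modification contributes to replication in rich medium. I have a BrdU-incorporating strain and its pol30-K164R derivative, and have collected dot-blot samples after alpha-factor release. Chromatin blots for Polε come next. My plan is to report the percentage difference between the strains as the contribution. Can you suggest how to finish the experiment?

Add ligase deletions that leave PCNA itself intact before calculating any percentage. Make rad18Δ for ubiquitylation and siz1Δ for K164 SUMOylation, and combine each with K164R. Measure entry and progression separately. Assign a defect to a modification only when the ligase deletion shares it with K164R and their double mutant is no worse.

The warning comes from fission yeast, where K164R acts as a weakened clamp. Its sluggish bulk replication is not matched by rad18Δ, nor its reduced bound Polε by loss of Rad18 or the SUMO ligase Pli1. Losing ubiquitylation there instead brings lagging late regions, less loaded PCNA and additional single-stranded gaps.

Results differ across labs, and SUMO is the main PCNA modification in your organism's undamaged S phase, so let your own controls decide. Include rad18Δ siz1Δ to probe redundancy, and verify modifications in denaturing extracts.

If the deletions look normal in bulk, compare BrdU sequencing profiles at equal overall replication, and assay chromatin PCNA and S1-sensitive gaps. Report anything unique to K164R as an allele effect.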